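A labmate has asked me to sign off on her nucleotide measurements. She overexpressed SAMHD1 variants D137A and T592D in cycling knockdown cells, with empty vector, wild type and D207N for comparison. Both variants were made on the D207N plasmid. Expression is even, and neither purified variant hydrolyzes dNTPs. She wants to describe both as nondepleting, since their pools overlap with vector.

First I check the catalytic site, and both variants carry D207N. Partial depletion would be a concern with overexpressed D137A alone, where regulation is impaired but the active site survives. Reports on that are mixed, so I would measure it directly if we used the single mutant. Here, nothing that assists activation could repair the broken active site, and vector-like pools are what I should expect. I'll make the usual comparison with vector across replicate transfections, confirm that wild type lowered the pools, and approve her description.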